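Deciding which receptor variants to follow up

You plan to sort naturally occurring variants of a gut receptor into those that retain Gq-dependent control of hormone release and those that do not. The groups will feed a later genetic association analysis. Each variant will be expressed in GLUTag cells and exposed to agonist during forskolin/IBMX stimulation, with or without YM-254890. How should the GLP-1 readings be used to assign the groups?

Raw differences on this background can put variants in the wrong group. YM reduces forskolin/IBMX-driven secretion in GLUTag cells with no added receptor, and lowering the dose to 100 nM does not remove the problem.

To fix it, stimulate with 300 nM PMA, which gives about a fourfold rise that YM spares. Pretreat with 100 nM YM for 15 minutes, then stimulate for two hours in 1 mM glucose. For control cells and every variant, include basal, PMA-only and PMA-plus-agonist wells, with and without YM. Confirm that the stimulus is unaffected and the agonist's effect is visible. Calculate that effect as a percentage of the matching PMA-only value, keeping the raw readings in view.

If an effect is missing, PMA may have obscured it. Try 50 mM KCl, which largely avoids suppression on limited evidence, and repeat both checks.

Leave variants without a measurable effect unassigned. Class clear, unchanged effects as not requiring Gq, noting that PMA might mask a contribution through protein kinase C. Place variants whose effect shrinks under YM in the Gq group.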